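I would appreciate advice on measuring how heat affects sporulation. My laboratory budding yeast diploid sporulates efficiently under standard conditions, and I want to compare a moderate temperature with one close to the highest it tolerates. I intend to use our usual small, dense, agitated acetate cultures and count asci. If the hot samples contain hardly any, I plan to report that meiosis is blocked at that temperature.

That conclusion would not follow from liquid cultures alone. Near their hot limit, efficient laboratory strains can almost stop sporulating in liquid while most cells still form asci on plates. The likeliest explanation is culture format, though pregrowth and handling differ as well, so change the complete procedure.

1. For each temperature, grow the diploid overnight in 5 mL of YPD at 30 °C (25 °C for *S. uvarum*).
2. Pellet it at 2000 rpm for two minutes and suspend it in 450 µL of sterile water.
3. Divide this equally among three plates of 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. Incubate for ten days, then within three days scrape a quarter of each lawn into 1 mL of water.
5. Score at least 200 cells twice, calculating asci / (asci + unsporulated cells) and noting four-spored asci separately.
6. Dissect about 24 tetrads per condition to assess viability in complete asci.

Treat the moderate control identically to avoid confounding, and base your report on the plate counts.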